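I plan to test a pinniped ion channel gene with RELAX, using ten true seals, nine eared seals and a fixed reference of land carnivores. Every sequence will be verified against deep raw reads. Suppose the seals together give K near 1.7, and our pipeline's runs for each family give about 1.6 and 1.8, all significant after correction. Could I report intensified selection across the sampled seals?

Most people would ask about sequencing errors, but your read verification covers those. My own question is whether one figure is standing for groups that disagree, since a strong response in one part can override the opposite response in another. A seal family can drive a significant pooled K above 1 even while its neighbour in the same habitat is significantly relaxed.

For that to happen, the families have to differ. In the outcome you describe, each exceeds 1 by a similar amount against the same reference, so neither is concealing relaxation in the other. These are the conditions under which pooling gives a reasonable summary.

So yes, report intensification across the two families. Give the pooled K and its p-value as your main result, with the family estimates alongside. No further splitting is needed.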